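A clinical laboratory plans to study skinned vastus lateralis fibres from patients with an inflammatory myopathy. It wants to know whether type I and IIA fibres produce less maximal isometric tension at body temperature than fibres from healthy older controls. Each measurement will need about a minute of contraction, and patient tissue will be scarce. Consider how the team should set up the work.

**What would most people try first, and why does it fall short?**

They would keep the bath cool to protect the fast fibres, leaving the deficit at 37°C unmeasured. Yet I and IIA fibres from healthy older vastus lateralis endure roughly three minutes of maximal isometric activation at 37°C under the protocol below, with about 95% usable.

**How should the fibres be run?**

Copy the complete protocol, including its solutions. Clip at glutaraldehyde-fixed points 1–2 mm apart, with sarcomeres at 2.65 µm. Pre-activate, activate and relax at 15°C, then restore the length. Reach 37°C in 1–2 minutes, re-zero, pre-activate and reactivate. Limit oscillations to 0.05% of length and exclude fibres losing over 10% of their tension.

**What should happen before the patient tissue is committed?**

Diseased muscle may be less tolerant, so pilot about 20 patient IIA fibres, typing both failures and survivors by SDS-PAGE. Three or more failures means reviewing preparation, then trying oversampling, briefer activation or cooling. The working expectation is two or fewer, and on that result the team should run patients and controls at 37°C.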